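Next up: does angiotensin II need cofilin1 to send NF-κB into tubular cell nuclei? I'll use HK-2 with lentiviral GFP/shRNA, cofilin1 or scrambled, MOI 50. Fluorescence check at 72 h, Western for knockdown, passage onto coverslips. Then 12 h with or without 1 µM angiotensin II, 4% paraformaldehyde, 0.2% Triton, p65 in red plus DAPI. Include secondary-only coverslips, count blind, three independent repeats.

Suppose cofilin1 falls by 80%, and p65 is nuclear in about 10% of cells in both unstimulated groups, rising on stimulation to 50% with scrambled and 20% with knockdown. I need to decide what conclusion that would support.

Scoring p65 translocation works best in flat, adherent cells with a distinct cytoplasm, low resting NF-κB activity and an intact response to the stimulus. HK-2 cells have the right shape, and although immortalized tubular cells can vary in angiotensin responsiveness, your rise from 10% to 50% would show that they respond and that 12 hours is a usable time point.

I did consider whether lentivirus at MOI 50 could disturb that quiet baseline or alter inflammatory signalling. However, both groups receive the same viral dose, acute sensing should largely have subsided after 72 hours and a passage, and both rest at 10%. To explain your result, transduction would have to remove three quarters of the response in only one group without shifting its baseline. A general viral effect is unlikely to do that.

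The scrambled control cannot exclude an off-target effect of the particular hairpin. That is the ordinary limit of a single shRNA, but with 80% depletion and a plausible connection between actin turnover and p65 transport, cofilin1 loss is the likelier cause. A second hairpin or an shRNA-resistant rescue would secure the attribution.

You could conclude that cofilin1 is needed for the full angiotensin II-induced nuclear accumulation of p65 in HK-2 cells at 12 hours. The induced response falls from 40 percentage points to 10, a reduction of about 75%. The remainder could reflect residual cofilin1 or an independent route, and the experiment leaves open which step cofilin1 acts on.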